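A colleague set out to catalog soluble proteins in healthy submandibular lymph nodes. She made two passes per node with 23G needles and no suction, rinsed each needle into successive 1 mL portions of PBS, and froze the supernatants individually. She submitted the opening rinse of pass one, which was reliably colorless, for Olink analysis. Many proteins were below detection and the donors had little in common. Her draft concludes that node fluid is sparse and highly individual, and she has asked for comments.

Run the first rinse of pass two, including red tubes, before drawing that conclusion. After roughly hundredfold dilution, weak first-pass recovery can make profiles look sparse and individual. Second passes tend to be richer and more alike. Leave out later rinses, which dilute the signal.

Check carryover by filling an identical needle with each donor's finger-prick blood, rinsing with 1 mL of PBS, and processing identically. Evidence for this preference is limited, so compare both passes on abundance, donor correlation, and proteins undetected in matched blood, keeping one detection rule.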